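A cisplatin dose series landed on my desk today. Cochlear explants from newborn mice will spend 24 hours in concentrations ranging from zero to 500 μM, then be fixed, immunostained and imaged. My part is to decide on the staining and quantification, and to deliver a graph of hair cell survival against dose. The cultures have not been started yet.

The standard readout would be a count of MYO7A-positive cells, but at my top dose that could make a nearly complete epithelium look empty. A day in 500 μM cisplatin leaves MYO7A barely visible in cells that are still there, probably because they stop making protein. The stain comes back almost fully after a day without drug. My definition of survival therefore has to rest on structure.

I will stain everything with phalloidin, a nuclear dye, anti-MYO7A and anti-cleaved caspase-3. Each confocal stack must run from the bundles down through the supporting cell nuclei. I need fixed settings for comparing brightness, and an extra high-gain MYO7A scan for faint cell bodies.

The scoring rule matters most. A bundle or cuticular plate over an intact nucleus is a hair cell, however dim its MYO7A. An empty position is missing, and a cell with a fragmented nucleus or cleaved caspase-3 is dying. I will check side views, since supporting cells die beneath caspase-negative hair cells at high doses. My graph will show structural counts per 100 μm from matched regions, with MYO7A intensity plotted separately.

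For controls, I want a dose near 100 μM to show real death, and parallel explants given a 24-hour washout. Those should regain MYO7A while keeping normal nuclei and steady structural counts. I will compare marker and structural counts throughout. They should match in untreated tissue, and a marker deficit after treatment means lost staining.

I should expect true loss to climb until about 250 μM and nearly vanish at 500 μM. Fading also precedes death at moderate doses, so dimness settles nothing either way. The evidence is limited to the neonatal basal turn and one day of recovery, so I will make no claim about lasting survival or function.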